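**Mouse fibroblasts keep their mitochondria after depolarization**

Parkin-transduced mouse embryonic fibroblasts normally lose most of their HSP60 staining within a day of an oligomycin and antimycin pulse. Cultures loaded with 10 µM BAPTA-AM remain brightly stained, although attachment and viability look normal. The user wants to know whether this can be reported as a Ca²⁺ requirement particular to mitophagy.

**Possible cause:** This much chelator can suppress autophagy as a whole, leaving mitochondria undegraded along with other cargo.

**Remedy:** Compare vehicle with 2.5, 5 and 10 µM in resting and depolarized cultures. For each, subtract normalized LC3-II without bafilomycin A1 from LC3-II with it (200 nM, about 2 h). Repeat the staining at a dose that keeps this difference near vehicle. Five micromolar is a starting guess borrowed from RPE1 cells, so verify it in fibroblasts. If no dose spares flux while reducing clearance, withhold the claim.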